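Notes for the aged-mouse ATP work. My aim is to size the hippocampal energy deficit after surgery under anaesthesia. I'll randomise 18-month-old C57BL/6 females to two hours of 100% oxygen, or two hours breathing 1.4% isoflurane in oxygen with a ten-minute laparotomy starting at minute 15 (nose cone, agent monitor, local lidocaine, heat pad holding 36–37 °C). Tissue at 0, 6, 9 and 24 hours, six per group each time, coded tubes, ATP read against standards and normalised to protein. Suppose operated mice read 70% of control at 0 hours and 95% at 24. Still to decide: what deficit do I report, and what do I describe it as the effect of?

There is no isoflurane-only arm, so the anaesthetic and the laparotomy can't be separated. That would matter if I wanted to blame either one, but my aim is the deficit after surgery under anaesthesia, and the combination is exactly what I'm randomising. Both groups get the same oxygen, and the heat pad keeps cooling from becoming an extra treatment. The comparison answers my question without another arm.

I'll report hippocampal ATP per unit protein as about 30% below time-matched controls immediately after the two-hour exposure, and about 5% below at 24 hours. Each estimate gets a confidence interval. With six mice per group, a 5% gap will probably lie within the scatter, so I'll describe it as near control levels. The 6- and 9-hour groups will show how quickly the gap closes.

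The wording will be: "In 18-month-old female mice, laparotomy under isoflurane anaesthesia reduced hippocampal ATP by about 30% relative to oxygen-exposed controls, with near-complete recovery by 24 hours."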